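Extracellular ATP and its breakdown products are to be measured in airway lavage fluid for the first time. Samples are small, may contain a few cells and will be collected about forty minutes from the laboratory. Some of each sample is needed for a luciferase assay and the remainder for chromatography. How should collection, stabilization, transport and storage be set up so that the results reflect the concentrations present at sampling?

Remove the cells and stabilize the fluid at the collection site. Enzymes can destroy ATP within minutes, while a few damaged cells can release more than the fluid contained, so ice alone is insufficient.

1. Standardize the saline volume, dwell time and gentle suction. Record recovery, processing times and visible blood.

2. Collect into chilled polypropylene tubes containing EDTA at about 5 mM final, which inhibits most nucleotide breakdown. If adenosine matters, include about 10 µM each of EHNA and dipyridamole to block deamination and uptake.

3. Spin immediately at 300 to 500 g for five minutes at 4°C, then respin the supernatant at about 2,000 g. Keep the pellet for a cell count. Never freeze or add acid before removing cells.

4. Split the supernatant into single-use aliquots. Freeze the luciferase portion directly. Add an internal standard to the chromatography portion and quench with cold perchloric acid at 0.4 M final, or cold methanol for mass spectrometry.

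5. Transport on dry ice and store at -80°C. Clear and neutralize acid extracts on arrival, and thaw each aliquot only once.

6. Prepare standards in the same saline and stabilizers. For luciferase, restore magnesium in excess of EDTA and read immediately, since this can also restart breakdown. Expect nanomolar concentrations, which usually require etheno derivatization with fluorescence detection, or mass spectrometry.

If a centrifuge cannot be brought on site, gentle passage through a low-binding 0.45 µm filter is the next choice, provided a comparison with centrifugation shows no ATP release. Transporting stabilized whole lavage on wet ice is the last resort.

Before the study, spike pilot samples with ATP and adenosine at collection and compare immediate processing with the full transport procedure, aiming for 80 to 120% recovery. Include a saline blank passed through the equipment, and check hemoglobin and LDH for cell damage. Report results as lavage concentrations, using paired plasma and lavage urea if an estimate of dilution is needed.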